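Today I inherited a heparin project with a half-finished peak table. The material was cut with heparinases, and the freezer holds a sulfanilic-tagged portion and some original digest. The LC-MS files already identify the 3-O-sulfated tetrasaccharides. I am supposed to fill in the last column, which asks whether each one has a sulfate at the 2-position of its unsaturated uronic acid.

What would justify writing "yes"? I could try Δ4,5-glycuronidase, since that sulfate blocks it. But many tetrasaccharides of this class resist without it, perhaps most. That proportion rests on thin evidence, yet it means I could fill the column with false positives. Only cleavage would tell me anything.

I need to watch the sulfate come off, which calls for Δ4,5 2-O-sulfatase by itself. I'll give 20 milliunits to 100 µL of tagged material diluted three- to fivefold in 5 mM sodium phosphate, pH 7.0, for 24 hours at room temperature. I also want a no-enzyme tube and a known positive.

For every peak that falls, I'll seek a matching gain 79.96 Da lower, or 39.98 in m/z for doubly charged ions after adduct correction. Retention must change, or I could be seeing in-source loss. I won't demand that glycuronidase cleave the product, because it may resist too.

The original digest supplies my independent check. Against references of both kinds, 2-O-sulfated ends should peak about 2 nm lower in the 232 nm region. Wherever my two readings conflict, I'll write "tentative."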